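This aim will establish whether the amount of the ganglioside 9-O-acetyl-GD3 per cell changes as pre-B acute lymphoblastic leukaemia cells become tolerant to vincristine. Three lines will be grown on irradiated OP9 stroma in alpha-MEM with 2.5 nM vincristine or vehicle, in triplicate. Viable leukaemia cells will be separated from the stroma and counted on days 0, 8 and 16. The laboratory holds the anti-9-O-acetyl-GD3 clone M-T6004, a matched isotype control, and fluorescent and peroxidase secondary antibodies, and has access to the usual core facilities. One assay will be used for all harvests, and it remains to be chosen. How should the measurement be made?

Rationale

The quantity required is the cellular amount of one lipid. With suspension cells, an antibody and an isotype control, flow cytometry is the natural candidate, and gating would exclude dead cells and stray OP9. However, staining intact cells reports accessible surface epitope, which tracks total content only if distribution stays constant. Gangliosides also reside in Golgi, endosomal and other internal membranes, and vincristine disrupts the microtubules that support traffic between them. Redistribution could therefore appear as a change in amount. Permeabilisation is an unreliable remedy, because the alcohols and detergents that work for fixed proteins can extract or rearrange lipids.

Specificity also favours extraction. The antibody recognises an O-acetylated disialyl group that may occur on related gangliosides or glycoproteins. A dot blot would pool reactive species, whereas thin-layer chromatography separates them before detection. Mass spectrometry could do so too, but assigning the acetyl position would demand specialist development when a suitable antibody is already available.

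Extraction brings its own hazard. Conventional ganglioside preparations often use alkali to destroy phospholipids, which would also remove the 9-O-acetyl ester and convert the target to GD3. That step is dispensable with antibody detection. Stromal contamination is a smaller concern, since viable leukaemia cells are already being separated. Drug-treated cells may enlarge, but that would distort only normalisation to protein or total lipid, and the planned counts supply the correct denominator.

The measurement will therefore be made by high-performance thin-layer chromatography with immuno-overlay. Chloroform and methanol extracts will be loaded as equal viable-cell equivalents, probed with M-T6004 and the peroxidase secondary, and quantified by densitometry against vehicle cultures from the same day. Two precautions apply. Preparation will remain cool and free of alkali throughout, and every plate will carry a dilution series of authentic 9-O-acetyl-GD3 to establish band identity, linear range and comparability between harvests. This approach is very likely to reveal a change of twofold or more, although subtle shifts may fall within assay variation.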